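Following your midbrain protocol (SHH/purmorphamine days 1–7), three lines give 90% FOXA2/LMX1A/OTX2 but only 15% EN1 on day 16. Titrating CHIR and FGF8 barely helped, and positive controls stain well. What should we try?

My best bet is that day 7 is too early to stop purmorphamine. FOXA2, LMX1A and OTX2 become widespread while EN1 can still need Hedgehog stimulation. Continue 2 µM through day 16 (extending SHH is optional). The gain varies with protocol, so compare against day 7 withdrawal in three differentiations, changing nothing else. Count EN1/LMX1A double-positive cells and check that FOXA2 and OTX2 hold.

The other candidate is caudal diencephalic floor plate, which shares those three markers but lacks EN1. Next try a timed CHIR boost, which can work where a constant dose fails. In Neurobasal/N2/B27, give 0.7 µM on days 0 to 3, then compare 3, 5 and 7.5 µM on days 4 to 9 in one line. Choose the lowest dose that raises EN1 while preserving OTX2.

Run qPCR on days 11 and 16. High BARHL1 and PITX2 support a rostral identity, while HOXA2 means you overshot. If EN1 rises and then fades, maintenance is the problem, so give 100 ng/mL FGF8b specifically on days 9 to 16.

If nothing helps, adopt the complete Kim 2021 or Nolbrant 2017 protocol, including its medium, since CHIR doses transfer poorly between media.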